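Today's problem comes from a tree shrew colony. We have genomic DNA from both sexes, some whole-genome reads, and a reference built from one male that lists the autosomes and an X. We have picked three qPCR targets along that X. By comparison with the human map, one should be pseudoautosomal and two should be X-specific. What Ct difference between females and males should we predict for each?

You cannot say yet, because females may lack a target altogether. A male assembly listing no Y can carry megabases of Y inside its X or autosomes, which human boundaries will never reveal. So normalise each animal's read depth to its autosomes and divide female by male depth around each target, keeping the zeros. Two predicts females one cycle earlier, and one predicts equal Cts. Below about 0.3, suspect Y, expect no specific female product, and confirm by male-specific PCR. Remember that real Y sequence can miss that cutoff.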